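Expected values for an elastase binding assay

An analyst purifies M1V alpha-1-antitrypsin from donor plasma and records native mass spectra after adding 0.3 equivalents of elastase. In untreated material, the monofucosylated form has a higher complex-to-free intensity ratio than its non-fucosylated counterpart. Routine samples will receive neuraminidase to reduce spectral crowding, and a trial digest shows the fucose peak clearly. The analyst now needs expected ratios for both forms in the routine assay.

A sugar can remain on a protein after digestion and still lose its influence on binding. In M1V, core fucose appears to promote elastase capture indirectly, through the sialylated ends of the glycan. Once those ends are clipped, matching mono- and non-fucosylated forms behave essentially alike. The loss is established experimentally, whereas the mechanism is an inference. Expected values copied from untreated material would therefore make normal fucosylated inhibitor look deficient.

The analyst should run treated and untreated portions side by side at 0.3 equivalents, on at least three independent occasions, after verifying that desialylation is complete. Each glycoform's complex intensity divided by its free intensity gives R. For each pair separated by a single fucose, or 146 Da, the fucose factor is F = R(mono)/R(non).

When the treated F, including its uncertainty, lies within assay tolerance around one, a single expected ratio serves both forms. Sialylated M1V retains two references. Any simplifying digestion is a functional perturbation, so this decision must be made afresh for another protein or variant.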